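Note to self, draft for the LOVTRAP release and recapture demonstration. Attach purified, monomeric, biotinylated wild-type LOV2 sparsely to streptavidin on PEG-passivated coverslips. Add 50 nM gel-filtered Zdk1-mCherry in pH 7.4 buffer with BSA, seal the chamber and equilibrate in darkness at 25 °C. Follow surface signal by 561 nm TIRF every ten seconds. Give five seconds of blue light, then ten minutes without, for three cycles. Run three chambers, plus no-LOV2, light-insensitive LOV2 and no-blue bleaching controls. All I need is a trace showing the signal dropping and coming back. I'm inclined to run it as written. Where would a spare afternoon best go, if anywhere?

Zdk1-mCherry starts in solution, where it could aggregate, be lost to the walls or concentrate through evaporation. Gel filtration removes existing aggregates, PEG and BSA limit adsorption, and sealing prevents drying. Whatever still sticks nonspecifically will appear in the no-LOV2 chamber.

The remaining protein meets dark-state LOV2, which it binds with a dissociation constant of a few tens of nanomolar. At 50 nM, a substantial fraction of sites should fill, and a sparse surface will barely deplete the solution. Free protein contributes only about three molecules per square micrometre within a 100 nm evanescent field, so even modest coverage should stand above background. The 561 nm beam lies outside the flavin's effective absorption range and should not trigger release.

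Blue light forms the flavin adduct, undocks the Jα helix and weakens binding into the micromolar range. Released Zdk1 could be caught again by neighbouring sites, but these are sparse and also illuminated, and monomeric partners offer no avidity. It therefore diffuses out of the evanescent field almost immediately. Five seconds at ordinary activation intensities should suffice, and the lit state outlasts the pulse, allowing dissociation to continue.

The released protein stays in the sealed chamber, so the supply for recapture remains essentially 50 nM. Wild-type LOV2 returns to its dark state over roughly a minute at 25 °C. Ten-second sampling may blur the initial fall, but it should capture the trough and recovery, and ten minutes allows many recovery half-times before the next pulse. No rate constant is required from the trace.

Finally, bound mCherry could bleach or respond directly to blue light. The no-blue control measures imaging losses, while light-insensitive LOV2 reveals optical effects of the pulse. Exchange with the large solution pool also replaces bleached molecules, and three cycles in three chambers will show whether the response repeats.

Each plausible route to a misleading trace is thus either suppressed or already controlled. The spare afternoon is best spent running the demonstration as written.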